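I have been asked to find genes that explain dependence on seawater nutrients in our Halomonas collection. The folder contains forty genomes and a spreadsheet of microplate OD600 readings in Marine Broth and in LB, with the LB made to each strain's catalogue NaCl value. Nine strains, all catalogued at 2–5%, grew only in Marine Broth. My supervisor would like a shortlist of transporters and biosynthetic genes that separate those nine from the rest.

My gene list can only be as sound as those nine labels. They assume that a catalogue salt value carries over to LB, yet Halomonas often needs more NaCl there. Perhaps three quarters of such strains will grow with extra NaCl alone, so I could be searching for a nutrient dependence that most of them lack.

I will redo the phenotypes first. Each strain goes into 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with a 20 g NaCl version alongside and Marine Broth to show viability. I will use 28 °C or 37 °C, whichever is closer to its recommended temperature, wait 14 days from frozen stock before calling a negative, and passage positives in the same medium. I cannot let one relative stand in for another, since 16S similarity is a poor guide here.

Only strains failing at catalogue, 2% and 8% NaCl remain candidates, and even those need a successful add-back before I call them nutrient dependent. If just two remain, I will report that there are too few for a useful association.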